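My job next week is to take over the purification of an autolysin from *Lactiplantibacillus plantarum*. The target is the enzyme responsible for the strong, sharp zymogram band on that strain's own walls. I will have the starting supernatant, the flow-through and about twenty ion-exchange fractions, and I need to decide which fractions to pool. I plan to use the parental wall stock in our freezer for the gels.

Is there any reason to make a different substrate? There would be if I were hunting for an enzyme that these gels might overlook. That happens in *Enterococcus faecalis* JH2-2, where AtlE leaves parental walls uncleared in a zymogram yet produces a band on autoclaved, poorly cross-linked cells. For such a hunt I would try autoclaved mutant and parental cells, each with and without acid stripping.

But my target is defined by its strong band on parental walls. The substrate already detects the one thing I need to follow, so the usual procedure will do.

1. I'll check that there is enough frozen stock for the whole purification and resuspend it thoroughly. Each gel should contain the same amount, so that backgrounds are comparable.

2. I'll save some starting supernatant before loading the column. An aliquot on every gel will mark the target's position and show that renaturation worked. Column buffer will be my negative control.

3. I'll load equal volumes of the fractions and flow-through beside a size marker, desalting first if the salt is high enough to distort the lanes.

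4. I'll renature under the conditions we already use for this enzyme, giving all gels the same time. If the peak fractions clear too much to rank, I'll dilute them and rerun them.

5. I'll run matching samples on an ordinary protein-stained gel. The zymogram will locate the activity, while the stain will show how much other protein comes with it.

6. I'll line up the two images and select neighbouring fractions with a strong target band and few contaminants. My notebook will describe blank fractions as having no detectable target, which is all I need for pooling.

I don't need to build or borrow a mutant. I'll thaw the parental walls on Monday and pool by the familiar band.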